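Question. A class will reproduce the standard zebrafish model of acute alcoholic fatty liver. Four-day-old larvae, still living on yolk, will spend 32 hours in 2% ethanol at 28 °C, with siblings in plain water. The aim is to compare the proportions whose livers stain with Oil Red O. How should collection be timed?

Model answer. Sampling directly after treatment can understate an effect that needs a further condition to appear. Laser light, for example, can leave control mice unaffected until a sedating drug is also present. Among zebrafish larvae fed cholesterol, the further condition is fasting: about 48 hours reveals nearly all dark livers, while 24 is little better than none.

That problem, however, arises in animals taking regular meals. These larvae have never been fed, so there are no meals to withdraw. Moreover, this ethanol exposure is well established to produce stainable liver fat by its end. Waiting two more days would mix the response with recovery and yolk exhaustion.

Collect both groups at 32 hours, as usual. Fix them in 4% paraformaldehyde, stain them together, and compare the proportions with lipid droplets in the liver.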